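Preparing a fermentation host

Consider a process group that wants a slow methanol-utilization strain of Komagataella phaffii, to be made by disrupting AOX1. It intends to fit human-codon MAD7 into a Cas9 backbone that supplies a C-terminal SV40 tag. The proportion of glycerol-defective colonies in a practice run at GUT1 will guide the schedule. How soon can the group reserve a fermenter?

The proportion of GUT1 mutants depends heavily on the nuclear localization signal attached to MAD7. With a human-codon gene, SV40 averages a few percent, whereas the signal of the yeast protein Set7 yields a majority. A schedule based on the inherited tag therefore rests on poor editing that is easily avoided. The benefit may extend to AOX1. Codon choice matters as well, and optimizing for the host can abolish disruption with Set7, so every recoded gene needs retesting. The group should substitute one C-terminal Set7 signal, retain the human codons, and reserve the fermenter once sequencing confirms an AOX1 frameshift.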